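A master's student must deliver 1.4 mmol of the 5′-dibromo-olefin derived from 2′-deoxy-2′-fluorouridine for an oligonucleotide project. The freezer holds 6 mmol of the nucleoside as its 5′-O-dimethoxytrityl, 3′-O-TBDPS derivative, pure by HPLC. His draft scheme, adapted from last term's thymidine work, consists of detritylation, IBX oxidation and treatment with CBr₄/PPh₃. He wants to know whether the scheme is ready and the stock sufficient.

Benzoylate N3 before removing the trityl group.

**1. Why does his scheme need this addition?**

Thymidine tolerates the sequence with a free imide, but the fluorouridine can end up largely as a polar substance that further heating will not rescue. One unconfirmed explanation is that its C3′-endo sugar brings the aldehyde within reach of the uracil.

**2. How should he carry it out?**

He should use benzoyl chloride (1.5 equivalents) with diisopropylethylamine (1.8 equivalents) in room-temperature pyridine for 3–4 hours, while the trityl still shields the hydroxyl. Following workup, he detritylates for an hour in dichloromethane with 3% trichloroacetic acid and triethylsilane (3 equivalents), washes with bicarbonate and purifies. Loss of the NH signal and a new carbonyl around 168–170 ppm show that he can proceed to oxidation and olefination.

**3. Does he have enough material?**

Yes. Those last two reactions lose about half, and the whole route returns roughly 35%. He needs 1.4 ÷ 0.35 = 4 mmol, leaving 2 mmol for a pilot and a reserve.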